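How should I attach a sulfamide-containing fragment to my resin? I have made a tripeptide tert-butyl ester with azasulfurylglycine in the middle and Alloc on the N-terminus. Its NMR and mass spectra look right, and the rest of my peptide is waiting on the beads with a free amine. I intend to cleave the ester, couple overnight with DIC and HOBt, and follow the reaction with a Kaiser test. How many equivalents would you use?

Your central residue still has a hydrogen on its sulfonyl-bound hydrazide nitrogen. Activating such an acid can split the fragment, so that most chains receive only its N-terminal residue. That also consumes the amine, so a Kaiser test would falsely reassure you. Mask the nitrogen before touching the ester.

Stir your material with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane for 1 hour at 0 °C, then 18 hours at room temperature. After chromatography, cleave the ester in 1:1 TFA/dichloromethane for 1.5 hours. Now couple with 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours. Cap with acetic anhydride, and only then remove Fmoc with 20% piperidine in DMF, twice for 30 minutes. Alloc stays put, leaving the central nitrogen available for alkylation.

The evidence comes from one peptide family, so check a cleaved sample by LC-MS. The shortened product keeps Alloc and falls below the unsubstituted target by 94 Da plus the mass of your fragment's C-terminal residue.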